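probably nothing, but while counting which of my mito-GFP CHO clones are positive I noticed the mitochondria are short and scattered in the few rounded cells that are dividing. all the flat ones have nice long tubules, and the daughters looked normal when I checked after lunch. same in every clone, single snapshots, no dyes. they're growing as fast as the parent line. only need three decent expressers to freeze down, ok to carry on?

Yes, carry on. Mitochondria normally fragment during mitosis, which helps share them between the daughters, then fuse back into tubules as the cells flatten. That's just what you saw, and with normal growth and tubular networks in the flat cells, there's nothing to chase.

For choosing and freezing your three:

- Judge the flat cells, and favour clones with moderate, even expression and little cytosolic GFP. The very brightest are more prone to clumped mitochondria or mistargeting.
- Compare them at the same exposure, and pick ones where nearly every cell is positive, since patchiness can mean a mixed clone or early silencing. If several look equally good, keep a small spread of brightness so you have options later.
- Freeze while they're in log phase, at about 1 to 2 million cells per vial in your usual freezing mix, or complete medium with 10% DMSO. Cool at roughly 1 °C per minute to −80 °C, then move them to liquid nitrogen in the next day or so.
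- Make around five vials per clone, noting the passage number, and keep the cultures going until a test vial has thawed well.

Save today's snapshots and exposure settings with the freezer record. CHO lines can lose expression over many passages, and those pictures will make it easy to tell when it's time for a fresh vial.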